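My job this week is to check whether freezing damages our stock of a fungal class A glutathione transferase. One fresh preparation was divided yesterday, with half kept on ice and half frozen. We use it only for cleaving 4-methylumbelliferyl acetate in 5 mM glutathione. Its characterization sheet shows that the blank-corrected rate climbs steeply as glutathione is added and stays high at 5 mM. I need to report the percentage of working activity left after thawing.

Is one assay condition enough? It would not be if I were sorting unfamiliar isoforms for ligand studies. Members of this class can turn over the ester slowly with no glutathione, and some lose detectable activity when it is added, probably because the binding sites overlap. Screening only with glutathione would make those proteins look dead.

Here, though, the titration has already been done. This isoform is stimulated at the very concentration we use, and both samples come from one preparation. Suppression is not hiding its activity, so the routine assay with glutathione answers the question.

First, I will thaw the frozen portion on ice, mix both portions gently and dilute them identically, so that any protein lost to freezing counts as lost activity.

Second, I will set up replicate 200 µL wells with 30 mM Tris-HCl, pH 8.0, and 5 mM glutathione, starting them with 200 µM ester. A short dilution series will identify an enzyme concentration at which the early trace is straight and the rate is proportional to protein.

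Third, I will include wells with everything except enzyme. They must contain the same glutathione, because it cleaves some ester unaided, and leaving that background in would understate any damage.

Fourth, I will read both samples on one plate at one temperature, exciting at 355 nm and collecting at 460 nm every minute. Product standards will confirm that the readings lie within the linear range.

Finally, I will fit initial slopes and calculate retained activity as 100 × (thawed slope − blank slope)/(unfrozen slope − blank slope). I will report that figure with the spread among replicates and the assay conditions. If the thawed portion is clearly slower, I can read that in the ordinary way, as activity lost through freezing and thawing.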